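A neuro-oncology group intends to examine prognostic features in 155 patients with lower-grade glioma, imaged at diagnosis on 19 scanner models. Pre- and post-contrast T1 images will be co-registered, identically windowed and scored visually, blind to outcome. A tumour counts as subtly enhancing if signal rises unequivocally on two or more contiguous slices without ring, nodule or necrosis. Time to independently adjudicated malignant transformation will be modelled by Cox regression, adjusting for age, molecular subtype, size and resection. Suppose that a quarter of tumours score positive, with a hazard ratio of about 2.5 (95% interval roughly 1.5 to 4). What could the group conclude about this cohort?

The obvious reading is that subtle enhancement at diagnosis predicts earlier malignant transformation. Using 19 scanner models could undermine this if the scanners that best reveal faint enhancement also imaged patients at higher risk, beyond the adjusted factors. That link would need to be strong, and nothing here suggests it. Each tumour is compared with its own pre-contrast image, the rise must be unequivocal on contiguous slices, and scoring is blind to outcome. Remaining scanner errors would tend to weaken the association.

The reading therefore holds. In this cohort, subtle enhancement marks roughly 2.5 times the hazard of transformation, plausibly 1.5 to 4 times, after accounting for age, molecular subtype, size and resection.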